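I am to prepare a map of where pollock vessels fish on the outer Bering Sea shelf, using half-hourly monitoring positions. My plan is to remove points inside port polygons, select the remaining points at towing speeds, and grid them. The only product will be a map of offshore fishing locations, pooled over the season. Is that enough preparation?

Port polygons cause trouble when I use them to count or time trips, because a call with no in-port position can join two trips together. Here I am only mapping offshore positions, and trip boundaries never enter the calculation. A towing position falls in the same grid cell whichever trip it belongs to, so reconstructing port calls would change nothing on this map. The polygons need only remove harbour points. I'll mask the ports, apply the speed filter and grid the offshore positions as planned.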